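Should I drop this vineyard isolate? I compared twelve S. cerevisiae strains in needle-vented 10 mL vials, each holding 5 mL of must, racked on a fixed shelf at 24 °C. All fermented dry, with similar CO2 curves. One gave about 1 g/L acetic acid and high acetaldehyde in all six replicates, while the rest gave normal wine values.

Yes, drop it if your usual analysis of variance confirms the difference. Such vials can exaggerate both compounds when shaken with only 3 mL, even though mean CO2 curves match larger shaken vessels. Shaking 5 mL usually lowers acetic acid instead, and either way replicates agree less well. Yours stood still with 5 mL, the most repeatable setup tested, and the other strains were normal, so read this as a strain trait. Results vary among labs, so check that your reference strain gave its customary values.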